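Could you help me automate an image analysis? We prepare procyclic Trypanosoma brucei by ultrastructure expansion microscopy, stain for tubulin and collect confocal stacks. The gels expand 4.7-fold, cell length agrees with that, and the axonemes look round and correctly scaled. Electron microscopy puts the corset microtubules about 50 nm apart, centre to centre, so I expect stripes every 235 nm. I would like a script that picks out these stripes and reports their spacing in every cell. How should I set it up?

Structures within one cell can expand by different amounts, and in a 4.7-fold gel these corset microtubules lie about 300 nm apart, an apparent sixfold expansion. A narrow window at 235 nm can miss them entirely. Your gel, cell length and axonemes give no warning, because none of them calibrates the corset. Measure its period before writing the script.

1. Select about ten patches near the coverslip where the microtubules run parallel to the image plane. Use a pinhole near 0.4 Airy units, 50–100 nm pixels and 100 nm z-steps.
2. Make an average-intensity projection of just the planes containing that layer.
3. Compute each patch's two-dimensional Fourier transform. Search perpendicular to the microtubules over 0.8–2 times your prediction, or about 190–470 nm. This broad search matters most.
4. Note the limits of the dominant band in each patch, converting with period = 1/frequency.
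5. Inverse-transform the band alone, which should reproduce the stripes. Then inverse-transform everything else, which should largely lack them.
6. Centre the script's window on the measured mean, making it wide enough for the variation between patches. Expect to start near 300 nm (3.3 cycles/µm) and allow roughly 240–380 nm.
7. Report the apparent local factor, measured period divided by 50 nm, beside the gel factor. Dividing your distances by 4.7 will not reliably give native dimensions.

Prepare all samples alike. Live cells flatten when adhered to glass, which could alter spacing, while fixation in solution largely preserves their shape. Index matching with concentrated sucrose shrinks gels by about 10%.

The evidence for 300 nm is limited to procyclic cells and one protocol, so let your own patches decide. Shrinkage in the electron microscopy reference could explain part of the sixfold factor, but it would not change the period your script has to find.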